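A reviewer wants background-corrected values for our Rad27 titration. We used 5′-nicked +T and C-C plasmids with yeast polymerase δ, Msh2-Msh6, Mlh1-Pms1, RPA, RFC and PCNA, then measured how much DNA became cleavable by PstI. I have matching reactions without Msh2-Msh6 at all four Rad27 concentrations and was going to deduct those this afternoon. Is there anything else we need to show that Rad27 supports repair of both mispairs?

Hold off on that deduction. By binding PCNA, Msh2-Msh6 curbs polymerase δ strand displacement, which restores the site regardless of mispair recognition. Taking it away can raise the signal, and with abundant Rad27 your corrected values could even turn negative.

Those tubes also miss a real background. At an unrepaired +T site, PstI cleaves the strand lacking the insertion. A neighboring Mlh1-Pms1 nick across from it produces false product, and such nicking needs Msh2-Msh6. C-C is far less vulnerable, but not exempt.

Rerun each plasmid and Rad27 concentration three ways:

- Assemble the full reaction.
- Withhold polymerase δ while changing nothing else.
- Replace wild-type Msh2-Msh6 with Msh2-Msh6(F337A), which still curbs displacement but is defective in mispair binding.

After the double digest, divide fragment intensity by fragment plus full-length linear intensity and multiply by 100. The first value minus the second approximates synthesis-dependent repair. Loss of that repair in the third tube shows that it requires mispair recognition. Send the reviewer all three raw values with the corrected one.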